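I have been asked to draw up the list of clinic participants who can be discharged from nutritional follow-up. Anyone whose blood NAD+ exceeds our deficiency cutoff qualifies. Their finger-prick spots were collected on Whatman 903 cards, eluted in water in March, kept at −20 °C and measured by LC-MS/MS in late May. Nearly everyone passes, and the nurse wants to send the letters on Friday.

I cannot discharge anyone on these numbers. Although NAD+ falls on cards, it can rise roughly 1.5- to 2.7-fold in frozen water eluates, probably through surviving enzymes. A deficient participant could therefore pass. The rise is too variable to divide out, and its size in deficient people is unknown.

I will request new spots on guanidinium-coated cards, refrigerate them and extract promptly. If we only have untreated cards, I will add two volumes of acetonitrile to each fresh eluate before freezing. Adding it to the March tubes would undo nothing, so the letters must wait.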